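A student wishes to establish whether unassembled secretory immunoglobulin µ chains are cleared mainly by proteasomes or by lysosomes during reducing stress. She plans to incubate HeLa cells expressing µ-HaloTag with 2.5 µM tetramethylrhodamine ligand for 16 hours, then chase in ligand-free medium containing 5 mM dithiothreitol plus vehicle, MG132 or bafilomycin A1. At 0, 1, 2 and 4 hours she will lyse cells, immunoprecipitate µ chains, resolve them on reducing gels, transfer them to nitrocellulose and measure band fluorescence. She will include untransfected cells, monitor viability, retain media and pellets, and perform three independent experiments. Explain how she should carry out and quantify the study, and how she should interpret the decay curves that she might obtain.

I start from the classical radioactive chase, which relies on a permanent label that leaves disposal unchanged. The covalent HaloTag label survives reducing gels and transfer, but could its folded domain obstruct extraction from the ER? It would have to make unfolding rate-limiting. Since p97 and proteasomes routinely handle folded domains, including ligand-bound HaloTag, I would expect at most a modest delay, with no switch of pathway.

A chase also assumes that a disappearing band means destruction. Dithiothreitol could alter µ solubility, retention or antibody recognition. However, BiP should retain most unassembled chains, her media and pellets will reveal escape, and running unbound lysate will reveal missed fluorescent protein.

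I would have her wash thoroughly, add inhibitors shortly before time zero (roughly 10 µM MG132 or 100 nM bafilomycin), and maintain them throughout. She should lyse equal culture fractions with N-ethylmaleimide to quench dithiothreitol, then precipitate with excess antibody. She should measure full-length bands within the linear range, subtract untransfected background, normalise each condition to time zero, and compare fitted decay constants over times when cells remain viable.

Slower loss with MG132 but little effect of bafilomycin indicates mainly proteasomal clearance, which is what I expect. The reverse indicates lysosomal clearance, and partial protection by each suggests both contribute. Signal recovered in media or pellets counts as redistribution, while flat curves mean too little turnover in four hours to assign a route. Her design can answer the question for the pool accumulated during labelling.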